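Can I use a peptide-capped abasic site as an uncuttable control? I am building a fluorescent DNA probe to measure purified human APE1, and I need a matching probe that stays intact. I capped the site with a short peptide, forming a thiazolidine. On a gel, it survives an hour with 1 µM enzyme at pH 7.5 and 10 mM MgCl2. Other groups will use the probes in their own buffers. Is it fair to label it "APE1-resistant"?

Not yet, because that buffer suppresses incision of these adducts however much enzyme you are likely to add. Retest at pH 6.8 with 0.1 mM MgCl2, where the lower magnesium makes the main difference. About 20 nM APE1 should saturate a slow reaction, so follow it for at least 40 minutes beside an enzyme-free sample. Use a 3′ label: a fragment running behind the plain abasic product shows cutting with the peptide retained. Your probe may behave differently, but claim resistance only if both buffers fail with excess enzyme and long incubation while uncapped DNA is cut.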